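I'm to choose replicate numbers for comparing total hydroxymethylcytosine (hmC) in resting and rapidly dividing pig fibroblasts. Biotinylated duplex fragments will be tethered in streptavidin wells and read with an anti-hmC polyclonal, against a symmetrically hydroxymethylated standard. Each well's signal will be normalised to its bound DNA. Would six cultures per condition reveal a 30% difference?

Uneven coating is the obvious objection, but normalising each well covers it. What bothers me is calibrating on one form and then totalling a mixture. Anything that the reagent can't recognise drops out of the sum, however often I repeat the measurement. Antithrombin staining does this with sulfated sugars: it sees only certain motifs, and can vanish while most of the modification being studied remains.

My mixture is of CpG pairings. Replication puts old hmC opposite new, unmodified C, so dividing cells may hold more hmC/C. If that reads low, I'd report an exaggerated loss with tight error bars.

There are grounds for suspicion. In gel shifts, one polyclonal binds hmC opposite hmC or methylcytosine (mC), but hardly binds hmC/C, for unknown reasons. Extra antibody doesn't rescue it, and its negative mC/mC control conceals the problem. Whether our plate assay shares this is untested.

I'll first compare equal amounts of matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes. The first two should agree if the partner is irrelevant. Otherwise I'll switch to fully denatured samples and standards, and only then estimate variance and fix the number of cultures.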